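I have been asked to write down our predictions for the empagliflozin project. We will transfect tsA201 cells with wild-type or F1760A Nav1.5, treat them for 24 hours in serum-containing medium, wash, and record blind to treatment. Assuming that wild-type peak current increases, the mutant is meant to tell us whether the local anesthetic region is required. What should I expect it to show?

Our test rests on a residue chosen for its role in instant inhibition, though we are studying slow enhancement. When a protein changes conformation, the side chains facing a ligand change too. Deleting the dominant contact for one state may remove only a minor contact for another.

I should therefore expect an awkward result. F1760A may leave a moderate increase with empagliflozin, hard to distinguish from either no response or a full one. With mexiletine, enhancement clearly survives that mutation. Reading a leftover increase as independence from the region would be a mistake.

Y1767A abolishes enhancement by both drugs, so it should be our first construct. The tyrosine is probably a key contact during trafficking, though the evidence covers only one concentration of each drug.

I will propose splitting every transfection between drug and vehicle, allowing for serum binding when setting the dose, and keeping F1760A only if resources permit. Because the effect can be modest, pilot variance will set our sample size for the construct-by-treatment test. My written prediction is a treated-to-vehicle current density ratio above one for wild type and near one for Y1767A.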